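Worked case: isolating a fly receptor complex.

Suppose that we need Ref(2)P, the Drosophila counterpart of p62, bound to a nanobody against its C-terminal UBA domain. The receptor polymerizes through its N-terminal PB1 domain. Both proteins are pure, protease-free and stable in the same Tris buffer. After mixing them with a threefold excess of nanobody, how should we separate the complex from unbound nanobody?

Cleavage of the receptor's flexible regions is little threat in protease-free preparations.

The tempting shortcuts, such as pelleting or a high-cutoff filter, rely on a polymer remaining large once bound. Yet a partner attached far from the subunit contacts can cause disassembly. If that happened here, the complex could be discarded with the supernatant or filtrate, and the poor yield blamed on weak binding.

With p62, one UBA nanobody breaks up oligomers despite an intact PB1 domain, making the protein elute near a PB1 mutant. Its mechanism is unknown, so for Ref(2)P this is only a suspicion. Use size-exclusion chromatography, which allows either outcome to be recovered. Run each protein alone and, if available, a verified assembly-defective Ref(2)P mutant. Then run the mixture, saving everything from the void through free nanobody. Pool only after gels locate full-length receptor together with nanobody, even if they emerge much later than the receptor alone.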